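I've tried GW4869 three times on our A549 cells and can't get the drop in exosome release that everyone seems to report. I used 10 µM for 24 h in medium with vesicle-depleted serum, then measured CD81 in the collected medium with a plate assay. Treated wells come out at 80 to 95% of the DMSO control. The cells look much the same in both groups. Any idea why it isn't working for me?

My best bet is that CD81 is a poor readout for this drug. GW4869 inhibits neutral sphingomyelinase 2, which affects only some exosome production, while much CD81 leaves directly from the plasma membrane. Small effects like yours are quite plausible.

- The assay may be missing the sensitive vesicles. Clear the medium at 2,000 g and 10,000 g, pellet at 100,000 g, and blot for CD63, syntenin and ALIX, loading by cell number.

- The drug may have precipitated, as it dissolves very poorly. Look for crystals in the wells. Prepare fresh stock following the supplier's instructions, commonly with methanesulfonic acid added to the DMSO, warm it and dilute into warm medium. Match the vehicle control.

- Early release or background may be masking the drop. Pretreat for several hours, wash, then collect in fresh drug, subtracting a medium-only blank and checking that the assay is linear.

Next time, compare 10 and 20 µM fresh drug with both readouts and a viability count. A drop in syntenin or CD63 alone points to the marker, while a new CD81 drop points to delivery or timing. If nothing moves, knock down SMPD3 to test whether your cells use this pathway, or try RAB27A knockdown if you simply need less release.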